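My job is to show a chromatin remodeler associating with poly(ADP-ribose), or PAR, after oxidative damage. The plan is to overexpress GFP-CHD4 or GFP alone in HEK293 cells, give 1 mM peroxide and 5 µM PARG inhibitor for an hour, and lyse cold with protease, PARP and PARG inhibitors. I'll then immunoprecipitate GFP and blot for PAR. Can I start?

I'm raising the level of a damage-response protein and asking those same cells to supply its partner. That goes wrong when the extra protein shuts off the supply, because an empty pull-down then looks like failure to bind. CHD6 is the case I remember. In excess, it leaves so little peroxide-induced PAR, even with PARG blocked, that it has to be fished from extracts with immobilized biotin-PAR.

But that problem needs a bait that suppresses induction, and mine is CHD4. Cells overexpressing it still make PAR under this treatment, so polymer will be available to co-precipitate. Ordinary immunoprecipitation is appropriate, and I'll start as planned, keeping the lysates cold and running input and eluate for both constructs on the PAR blot.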